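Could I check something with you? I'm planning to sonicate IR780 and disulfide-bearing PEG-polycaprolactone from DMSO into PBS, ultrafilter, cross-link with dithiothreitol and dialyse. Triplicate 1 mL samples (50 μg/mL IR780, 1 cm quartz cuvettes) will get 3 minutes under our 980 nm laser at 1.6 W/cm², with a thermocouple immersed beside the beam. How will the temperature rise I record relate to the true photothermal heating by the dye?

The thermocouple reports heat from everything that absorbs the beam, so the relevant comparison is between dye and solvent at 980 nm. IR780 peaks near 780 to 800 nm and absorbs very little this far to the red. Water has an absorption band here, with a coefficient of roughly 0.45 per cm, so a 1 cm path absorbs about 35 to 40% of the light.

Assuming an illuminated area of 1 cm², the buffer takes up roughly 0.6 W, or 110 J in three minutes. That would warm 1 mL by about 25 °C without losses. Heat passing to the cuvette and air might reduce this to roughly 10 to 20 °C, and a smaller spot would give less. To match the water, the dye would need an absorbance of about 0.2 at 980 nm. The sample is concentrated, and aggregation could broaden its spectrum, so some contribution is possible, but that much absorption 200 nm from the peak is unlikely.

Direct heating of the thermocouple is a smaller concern because it sits outside the beam, and quartz absorbs negligibly. However, that placement gives no protection against heated water circulating to the probe.

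The recorded rise will therefore substantially overstate heating by the dye, and most of it will probably come from water. Run PBS and dye-free cross-linked micelles with identical volume, geometry and starting temperature, and credit only the excess over the empty micelles to IR780. That excess may be close to zero. Measure the formulation's spectrum through 980 nm, and if the aim is to characterise IR780 heating, use a laser near 785 or 808 nm, where the dye absorbs strongly and water only weakly.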